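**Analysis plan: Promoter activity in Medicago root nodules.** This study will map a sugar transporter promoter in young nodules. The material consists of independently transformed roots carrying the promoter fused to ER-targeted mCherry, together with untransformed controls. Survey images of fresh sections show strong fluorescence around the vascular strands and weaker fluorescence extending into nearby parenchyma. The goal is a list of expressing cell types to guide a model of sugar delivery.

**Rationale.** Expression will be assigned by subcellular localization. ER-targeted constructs can also yield free mCherry, which at about 27 kDa moves through plasmodesmata and can mimic weak promoter activity. A background threshold would count the recipient cells as expressing. Agreement among transformants cannot exclude this because they share the construct, and untransformed controls address only autofluorescence.

**Imaging.** We will collect thin, high-magnification confocal sections through nuclei in every layer of living tissue. Exposure will be set for the dim cells, with separate images taken for the bright ones.

**Primary scoring.** Each layer will be scored separately under these rules.

- Cells with a network and a ring around a dark nucleus will be assigned expression, allowing for protein inherited from dividing precursors.
- Cells with only nuclear and cytoplasmic signal will be reported as probable recipients of mobile protein, with weak expression not excluded.
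- Haze that ignores cell boundaries will be recorded as likely optical spillover.

**Spatial analysis.** We will plot intensity against distance from the nearest bright cell. A decline in nuclear and cytoplasmic signal will support movement. A gradient alone will not decide the question, since transcription can also be graded.

**Confirmation.** The same promoter will drive ER-targeted YFP, imaged at comparable sensitivity. Loss of the halo will indicate a probable mCherry artifact, whereas ER signal in the parenchyma will support expression there. RNA in situ hybridization will test any disputed layer.

**Limits.** The evidence for this artifact comes from Arabidopsis roots, so we will not assume that it occurs in nodules. The mobile fraction and its range are unquantified, and we will apply no cutoff or correction factor. Internal translation starts and incomplete targeting are untested explanations, so removing a start codon will not be treated as a proven fix. Only cell types with supported expression will enter the model as expressing.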